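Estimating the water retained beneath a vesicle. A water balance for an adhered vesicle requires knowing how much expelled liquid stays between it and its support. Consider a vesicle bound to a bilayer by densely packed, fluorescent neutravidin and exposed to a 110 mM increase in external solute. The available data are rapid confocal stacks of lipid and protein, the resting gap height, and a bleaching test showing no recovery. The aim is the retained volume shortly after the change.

Bonds that are immobile under thermal motion can move readily when stretched. Water entering the gap lifts blisters, creating a steep chemical potential gradient that sweeps intact bonds into regions of close contact. Treating the linkers as fixed spacers, and multiplying patch area by resting gap height, therefore misses the water in these much taller pockets.

First locate the blisters as dark holes in the protein channel. Search the periphery carefully, because crowding hinders water and solute transport and keeps blisters small and near the edge. A central crop may miss nearly all of them.

Next confirm a dome above each hole in the lipid stack, and measure its base radius a and height h. For a spherical cap, the volume is πh(3a² + h²)/6. Sum these volumes and add the patch area multiplied by the resting gap height. Report unresolved domes as an uncertainty.

Use early stacks, since blisters may later bud. Evidence that all bonds survive is limited, so also check that integrated, background-subtracted linker intensity stays constant apart from bleaching.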